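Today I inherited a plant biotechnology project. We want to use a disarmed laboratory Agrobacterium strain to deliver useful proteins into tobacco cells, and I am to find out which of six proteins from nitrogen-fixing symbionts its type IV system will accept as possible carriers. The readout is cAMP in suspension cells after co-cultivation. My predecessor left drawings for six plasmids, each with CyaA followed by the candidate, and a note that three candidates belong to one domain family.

I can see why she drew them that way, since type IV signals tend to sit at the C-terminus. But that tendency does not tell me where a particular protein will tolerate a reporter. Some are exported efficiently only with CyaA on the tail, so these six plasmids could make me discard a usable carrier. Nor can I economise on the family of three, as relatives may need opposite ends tagged.

That makes twelve plasmids, all with the same backbone and promoter. For the reversed set, I must remove each candidate's stop codon and terminate after CyaA. I also need CyaA alone and an established substrate in its proven arrangement. Trimming carriers down can wait until I know which arrangement works.

After blotting, I will run each fusion in secretion-competent and secretion-deficient bacteria. Untreated tobacco cells and the reporter-only strain will define my baseline. A candidate advances if either version repeatedly beats that baseline and loses signal in the mutant. One flat result leaves it undecided, however strong the band.

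Evidence for this effect is narrow, and I do not know how much it matters in plant cells. Comparing my pairs will tell me.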